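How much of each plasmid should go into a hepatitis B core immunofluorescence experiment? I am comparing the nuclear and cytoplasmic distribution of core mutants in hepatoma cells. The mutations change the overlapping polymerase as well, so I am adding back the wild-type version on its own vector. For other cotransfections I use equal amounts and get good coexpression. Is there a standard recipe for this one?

Best answer: Use polymerase sparingly, at less than a fifth of the core plasmid by mass, which is under a sixth of the total DNA. For 2,000 ng, start with 250 ng polymerase and 1,750 ng core for every construct. Equal amounts give good coexpression, but extra polymerase tends to make core cytoplasmic, so subtle nuclear mutants may pass for normal.

No published dose-response curve supports an exact cutoff, and a strong promoter may need less DNA. Check yours with 0, 60, 125 and 250 ng against a constant amount of a nuclear mutant, making up the difference with empty vector. Prefer the low end if nuclear accumulation decreases.

Do not assume wild type is cytoplasmic, either. It can be substantially nuclear at 24–48 hours or at low doses, so establish its pattern yourself. Then compare mutants at matching dose and time with one antibody, and verify similar expression by Western blot. Always include polymerase-free wells before labeling a mutant cytoplasmic, count coded samples, and back up shifts with fractionation.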